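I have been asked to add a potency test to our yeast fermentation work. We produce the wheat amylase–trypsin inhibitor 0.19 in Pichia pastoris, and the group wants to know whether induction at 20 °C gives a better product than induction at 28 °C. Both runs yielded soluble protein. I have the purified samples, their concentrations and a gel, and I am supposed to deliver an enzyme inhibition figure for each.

This is a single subunit made in Pichia, and that changes my choice of assay. Flour-derived 0.19 inhibits α-amylase, but Pichia-made 0.19, CM1 and CM3 can be soluble and still inhibit neither amylase nor trypsin. I could get two zeros and learn nothing about induction temperature. I cannot assume that insect amylase would help, and I will only rely on amylase if our own product demonstrably inhibits it.

Ideally I would choose a target established for this subunit in this host. My nearest lead is CM3 from human cells, which can also lack both activities yet inhibit α-glucosidase. That evidence is slim and may not transfer to our protein, so I need a pilot before promising any figures.

First I will exchange both samples into phosphate to remove any glycerol, Tris, imidazole or sugars. I will make yeast α-glucosidase at about 0.1 U/mL in 100 mM phosphate, pH 6.8, and adjust it for linear rates. Each well gets 50 µL of enzyme and 50 µL from a 0.19 dilution series. After 10–15 minutes at 37 °C, I will add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and record 405 nm for 20 minutes. Substrate must stay near or below Km so that it cannot hide competitive inhibition.

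With no-enzyme slopes subtracted, I = 1 − (sample rate / matched-buffer rate). I need dose-dependent inhibition from fresh protein, inhibition from acarbose, and none from a mock purification of empty-vector yeast.

If those checks pass, I will use the pilot to set doses and express the warmer run's relative potency as 100 × IC50(20 °C) / IC50(28 °C). If inhibition stays below 50%, I will use 100 × I(28 °C) / I(20 °C) at one roughly proportional dose.

If neither sample inhibits, I will try another α-glucosidase source. Failing that, I will report that we lack a validated potency test and compare folding by circular dichroism.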